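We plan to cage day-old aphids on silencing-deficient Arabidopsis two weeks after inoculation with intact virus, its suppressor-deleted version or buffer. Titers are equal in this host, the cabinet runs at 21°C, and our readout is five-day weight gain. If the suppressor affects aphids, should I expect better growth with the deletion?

You are removing one component and watching only the net result. Wherever a second route gives that result, the missing component looks idle. A fragment of the protein Alix, for instance, grips its partner at two sites, so a binding test stays positive after one contact breaks.

Your two routes are deterrence and toxicity, and growth may be equally poor with both viruses. On limited evidence, intact virus appears toxic in this host, while the deletion virus deters feeding, as normal infection does. Equal weights would neither clear the suppressor nor validate your host.

Repeat all three treatments in wild-type plants. Add 12-hour electrical feeding recordings, and reweigh nymphs after transfer to healthy wild-type plants, against transferred mocks. Less ingestion with recovery indicates deterrence; sustained ingestion without recovery indicates toxicity. Then see which treatment matches intact virus in the wild type.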